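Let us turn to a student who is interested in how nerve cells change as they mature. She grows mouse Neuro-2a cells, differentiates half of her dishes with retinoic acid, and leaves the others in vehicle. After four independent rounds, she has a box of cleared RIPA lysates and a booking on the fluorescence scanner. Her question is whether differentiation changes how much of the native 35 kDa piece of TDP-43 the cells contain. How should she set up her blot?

Most people would reach for Proteintech 10782-2-AP, and they could get a handsome full-length band with nothing measurable beneath it. Their reasoning sounds good, because the antibody is polyclonal and its immunogen overlaps the fragment. But neither fact establishes sensitivity to the tiny amount in resting cells, and nor do pictures from stressed or overexpressing cultures. Even a loss of over half the fragment, which GSK3 inhibition can cause, could pass unseen.

She should start with Abcam ab57105. Now, the evidence for that advice is narrow, laboratories disagree, and it may not carry over to her mouse cells. She should therefore check species reactivity and try the two antibodies side by side on spare control lysate.

At the bench, she runs a 4–12% gel and does a wet transfer onto PVDF. The primary goes on at 1:1,000, overnight at 4°C. Since ab57105 is a mouse monoclonal, she follows it with a near-infrared anti-mouse secondary.

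At the scanner, she takes one image with the 43 kDa band unsaturated, then an overexposed view to find the fragment. Her numbers must come from raw data where the band being measured is unsaturated, with no glow from the upper band spilling into the lower one.

Next comes the question I want you to remember. Could she still measure the control fragment if more than half of it disappeared? If she cannot even see it, she should suspect the antibody. Exposing for longer brightens the background too.

She then subtracts local background and works out three ratios, each relative to vehicle: full-length over loading control, fragment over loading control, and fragment over full-length. If the last two agree, a normalisation artefact is less likely.

With spare cells, she checks that TDP-43 knockdown weakens the band. If caspases make it, staurosporine should strengthen it and Q-VD-OPh should diminish it. Finally, she claims only a change in soluble fragment, because cleavage, clearance and aggregation could each explain one.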